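A biochemist would naturally assume that blocking an enzyme leaves its abundance unchanged. Yet CHIR99021 can lower the amount of its target, GSK3β, for unknown reasons. The phosphorylated form, expressed as a share of the total, can then rise although none has been gained.

An ecologist may similarly take a bat's skin temperature just before flight as its warm standard. At cool sites the skin can still be cold at departure, so the threshold for torpor is set too low and torpid hours are missed. Both workers have trusted a benchmark that can move.

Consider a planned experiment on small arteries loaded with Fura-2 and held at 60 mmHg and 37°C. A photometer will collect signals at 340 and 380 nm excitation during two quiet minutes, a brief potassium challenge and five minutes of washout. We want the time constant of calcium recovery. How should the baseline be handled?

Here too, one measurement serves to standardise another, and any unexpected movement in the standard will pass into the answer. The 380 signal corresponds to total enzyme or preflight temperature, and it is expected to fade in step with the 340 signal. In cells the two can fade at different rates. A falling ratio would make arterial recovery seem too fast, and a rising one too slow. An unstimulated vessel will show whether this preparation drifts.

The biochemist can choose another reference, but we need both wavelengths to measure calcium. Since their ratio cannot be trusted to cancel fading, we model its drift. Subtract backgrounds and fit D(t) = a·exp(−bt) to the two quiet minutes, permitting positive or negative b. Do not include the end of washout, when calcium may remain high. Extrapolate, and multiply the ratio by D(0)/D(t). Confirm that this flattens the unstimulated vessel's trace, then subtract the corrected resting mean and fit the recovery.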